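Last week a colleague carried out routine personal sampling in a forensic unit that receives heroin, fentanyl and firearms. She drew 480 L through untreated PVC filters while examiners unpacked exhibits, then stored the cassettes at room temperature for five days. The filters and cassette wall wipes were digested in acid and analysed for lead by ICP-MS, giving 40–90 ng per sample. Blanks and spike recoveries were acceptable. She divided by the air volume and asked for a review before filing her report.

Sampling on untreated filters and dividing by volume is the usual approach, and it reads low for nanogram heroin or fentanyl, which probably degrade as air passes over them. Had she been measuring those drugs, she would have needed silanized glass fibre. Her analyte is lead, however. An element cannot degrade, and ICP-MS after digestion counts it regardless of its original chemical form. Her filters and storage were therefore appropriate. Dividing by 0.48 m³ gives about 83–190 ng/m³ of lead, and she can file the report as it stands.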